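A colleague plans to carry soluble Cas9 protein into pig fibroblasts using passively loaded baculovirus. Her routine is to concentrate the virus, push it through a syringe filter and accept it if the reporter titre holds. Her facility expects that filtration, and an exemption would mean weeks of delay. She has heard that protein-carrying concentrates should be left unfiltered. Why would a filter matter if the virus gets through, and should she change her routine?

Getting a genome through a filter does not guarantee getting the protein through. With baculovirus passively loaded with fluorescent protein, filtering the concentrate severely reduces protein delivery to human cells and barely affects reporter titre. The weak point in her routine is that her acceptance test would miss such a loss.

The mechanism is unsettled, although the titre drops too little for wholesale loss of transducing virus to be the answer. Shear might damage the envelope and let soluble cargo escape. Alternatively, the membrane might catch aggregates or particles that hold much cargo but contribute little titre. In that case dispersal or larger pores might help, but no particular membrane or flow rate is known to prevent the loss. Leaving the filter out works under either explanation.

For Cas9 the effect is untested, so she should treat it as a risk. Because omitting the filter would cost her weeks, a direct comparison is worthwhile.

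She should clarify at 4,000 × g for 10 minutes, filter the dilute supernatant through 0.45 µm PVDF, and continue aseptically. After 90 minutes at 80,000 × g, each pellet from 35–38 mL goes into 1 mL of ice-cold sterile PBS, pH 7.4.

She should then filter half the concentrate and put equal, non-saturating volumes of the two halves on test cells. She needs an early measurement of Cas9 inside the cells, for example by immunostaining, and a reporter reading at 24 hours. For each signal, she should subtract background and divide the filtered value by the unfiltered one.

Two ratios near one justify keeping the filter, and two equally reduced ratios call for a larger dose to replace lost virus. The result to expect if Cas9 behaves like fluorescent cargo is a protein ratio far below the reporter ratio. On that result, she should obtain the exemption and treat her fibroblasts with unfiltered concentrate.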